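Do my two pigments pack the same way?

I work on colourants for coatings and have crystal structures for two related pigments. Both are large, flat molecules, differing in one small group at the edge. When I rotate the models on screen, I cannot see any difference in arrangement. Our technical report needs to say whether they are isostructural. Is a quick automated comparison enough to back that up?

**Best answer:** Use XPac and Mercury together, and raise Mercury's cluster size to 30, with molecular differences allowed. Make the claim only if all 30 overlay and XPac's 3-D construct takes in every molecule.

You need to view both results. XPac may announce 3-D similarity while passing over every second molecule, even with a low dissimilarity index. With molecules as flat as yours, Mercury's standard 15 can all belong to one double layer, hiding a change in stacking. Keep enlarging the cluster if it has not crossed into the neighbouring layer.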